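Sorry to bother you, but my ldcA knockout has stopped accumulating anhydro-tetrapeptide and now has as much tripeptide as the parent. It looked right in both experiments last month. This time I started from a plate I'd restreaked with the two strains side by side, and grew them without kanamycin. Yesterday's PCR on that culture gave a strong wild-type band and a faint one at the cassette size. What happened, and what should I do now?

Your culture is almost certainly mostly parent now, probably picked up from the plate where the two strains were side by side. The strong wild-type band shows that intact ldcA is present, which explains the normal muropeptides, and the faint cassette band suggests that some knockout remains. Without kanamycin, nothing held the parent back. A suppressor wouldn't bring back the wild-type band, and last month's results are very likely fine.

Go back to the frozen knockout stock and streak it for single colonies on its own kanamycin plate. Streak the parent on a separate kanamycin plate to confirm that the selection works. Test four to six knockout colonies with your flanking primers, alongside parent and no-template controls, and keep those that give only the cassette band. Add a reaction with primers inside the deleted region, which should give nothing and is more sensitive to leftover parent. Don't read the proportions from yesterday's bands, because PCR favors the shorter product.

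If you have no frozen stock, streak the mixed culture on kanamycin, where the remaining knockout should grow, and purify it through two rounds of single colonies. If resistant colonies still give both bands after that, and the no-template control is clean, suspect an integrated plasmid or a duplication that keeps a wild-type copy. In that case, go back to another original isolate or remake the deletion.

Once you have a clean colony, freeze a couple of vials and repeat the extraction with three independent colonies per strain. Grow the knockout starters with kanamycin, then dilute both strains into antibiotic-free medium so that conditions match, and harvest at the same OD as last month. Save a little of each culture for PCR before you spend time on the analysis.

Set this run aside as a mixed culture, along with anything else started from that plate. It's a common slip, and should only cost you a few days.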